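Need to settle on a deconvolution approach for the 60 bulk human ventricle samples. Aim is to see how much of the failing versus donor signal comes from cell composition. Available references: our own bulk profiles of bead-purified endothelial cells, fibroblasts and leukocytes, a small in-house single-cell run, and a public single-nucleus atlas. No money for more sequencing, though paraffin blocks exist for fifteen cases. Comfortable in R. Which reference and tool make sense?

I'd use the public single-nucleus atlas with MuSiC. The atlas is your only reference likely to cover cardiomyocytes properly, since the purified profiles omit them and adult myocytes are too large for standard droplet single-cell runs.

1. Take raw counts from the matching ventricle, ideally including failing and donor hearts. Collapse the labels to cardiomyocytes, fibroblasts, endothelium, mural cells, myeloid cells, lymphocytes and adipocytes, because finer subtypes resolve poorly.
2. Reduce the mismatch between nuclei and whole tissue by keeping protein-coding genes and dropping mitochondrial and ribosomal protein genes. Exclude strongly disease-responsive genes such as NPPA, NPPB, MYH6 and POSTN, so that cell state isn't read as abundance.
3. Run MuSiC on untransformed counts with donor as the sample identifier, then cross-check with BayesPrism, which is slower but designed to tolerate reference mismatch. Your purified profiles should come back mostly as the right cell type, and your single-cell run can confirm that non-myocyte markers hold in whole cells.
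4. Fit DESeq2 or limma-voom with disease, age, sex and batch, then add two or three principal components of the centred log-ratio proportions, replacing zeros first. Report how much the disease log fold changes shrink, bootstrapping patients for intervals. Counting lost significant genes would confuse attenuation with lost power.
5. Use the fifteen blocks for validation, staining PCM1 for myocyte nuclei, ERG for endothelium and CD45 for leukocytes, with picrosirius red for fibrosis. Count in QuPath and look for rank agreement, since RNA content differs greatly between cell types.

If the methods disagree with each other and with histology, fall back on marker scores for each cell type as covariates. Before interpreting either version, plot composition by group. If failing and donor hearts barely overlap, the model cannot cleanly separate composition from regulation, and pseudobulk comparisons within cell types in a public heart failure dataset will be more informative.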